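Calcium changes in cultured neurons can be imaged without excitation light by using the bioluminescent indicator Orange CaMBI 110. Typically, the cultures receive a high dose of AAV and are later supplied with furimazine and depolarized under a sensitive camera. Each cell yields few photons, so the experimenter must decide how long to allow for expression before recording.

Aim for the fourth day after transduction, with staggered cultures as backups. Longer expression can reduce usable signal because the overexpressed indicator forms puncta, sometimes extensively by the fifth day. Punctate cells remain fluorescent but produce little bioluminescence and no response. Since this window is approximate and may move with dose, examine fluorescence at high magnification daily from the third day. Give a dim culture more time only when its fluorescence is faint and diffuse. If it is punctate, start afresh and image earlier. Always exclude punctate cells before inspecting responses, and state the proportion removed.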